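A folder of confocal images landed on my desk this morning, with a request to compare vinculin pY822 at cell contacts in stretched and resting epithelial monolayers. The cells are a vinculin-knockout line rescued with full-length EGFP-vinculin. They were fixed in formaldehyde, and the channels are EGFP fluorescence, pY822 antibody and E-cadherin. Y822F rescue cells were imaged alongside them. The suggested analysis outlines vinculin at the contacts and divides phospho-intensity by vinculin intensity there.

I need to know whether the vinculin channel includes the phosphorylated molecules. That can fail when an antibody supplies the total signal. In fixed developing mouse heart, for example, V9131 and V4505 miss cytoplasmic pY822 puncta, perhaps through epitope masking. Here all the vinculin carries EGFP, and I am recording the tag's own fluorescence. No antibody has to reach a vinculin epitope for that channel to light up, so the suggested analysis is sound.

I will outline EGFP-positive regions along E-cadherin contacts, using one threshold rule for both conditions. After checking for saturation and bleed-through, I will subtract background in each channel and divide mean pY822 by mean EGFP within the outlines. The Y822F cells will show how much phospho-antibody signal is nonspecific. Bright spots with no EGFP can be treated with the usual suspicion.

Then I will average by independent culture and compare stretched with resting monolayers, reporting the result as relative pY822 per unit of junctional vinculin.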